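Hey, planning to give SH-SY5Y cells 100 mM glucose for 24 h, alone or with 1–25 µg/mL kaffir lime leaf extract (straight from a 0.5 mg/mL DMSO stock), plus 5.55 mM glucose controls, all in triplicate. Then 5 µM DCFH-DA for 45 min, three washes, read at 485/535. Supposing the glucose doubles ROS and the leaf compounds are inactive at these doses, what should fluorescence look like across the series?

The dilution sets the solvent exposure. From a 0.5 mg/mL stock, 1 µg/mL extract brings 0.2% DMSO, 10 µg/mL brings 2%, and 25 µg/mL brings 5%, or about 0.7 M. The lowest level is usually tolerated, but 24 h at several percent is likely to injure and detach SH-SY5Y cells. Three washes will remove loosened cells, and damaged ones retain less dye. DMSO also scavenges hydroxyl radicals, which may reduce probe oxidation further. Solvent stress could raise ROS per surviving cell, but cell loss will probably dominate the well reading at the top dose.

The extra glucose adds about 95 mOsm/L. That matters when attributing the doubling to glucose metabolism, but it is constant across the extract series and cannot itself create a dose trend.

Fluorescence is therefore unlikely to stay flat, even with inactive leaf compounds. It should be near twice control with glucose alone and at 1 µg/mL, then decline at higher doses, possibly to control level or below at 25 µg/mL, mimicking antioxidant protection. A 25 mg/mL stock would allow 0.1% DMSO in every well, and an inactive extract should then give a flat twofold signal. Otherwise, each dose needs a matched glucose plus DMSO control and a viable cell measurement.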